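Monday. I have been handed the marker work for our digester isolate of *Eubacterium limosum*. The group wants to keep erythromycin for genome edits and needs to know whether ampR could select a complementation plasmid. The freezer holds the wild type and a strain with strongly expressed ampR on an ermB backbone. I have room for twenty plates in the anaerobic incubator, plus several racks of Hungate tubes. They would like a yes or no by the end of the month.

My first thought was to spend all twenty plates on replicated ampicillin doses. But a negative would only tell me about ampicillin on agar, however well I replicated it. The enzyme also attacks carbenicillin, and in *E. limosum* that drug can give plate selection where ampicillin gives none. It is the more stable drug, though I cannot assume that explains the difference.

So carbenicillin gets most of the space. I will pour duplicates at 5, 10, 15, 20, 25 and 35 µg/ml, which makes twelve plates. Ampicillin gets seven, at 0.5, 1, 5, 10, 15, 25 and 50, and the last plate has no drug. I expect a working carbenicillin dose near 20–25 µg/ml, which a jump from 10 to 30 would miss. Support for that figure is thin, and our isolate may differ.

I will grow the marked inoculum with erythromycin so it keeps the plasmid, match its density to the wild type, and give each strain half of every plate.

For each drug I need two readings: the first dose with no wild-type growth and the last dose where the marked strain grows. Those are the edges of any usable range. If both strains disappear together, my next batch goes into the gap just below that dose.

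The tubes let me run both drugs in broth at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. The low end matters, since a few µg/ml of ampicillin might be useful in liquid even if the plates are hopeless.

Thick patches can flatter a marker, so I will finish with a real electroporation, plate it beside cells given no DNA, and check colonies by PCR.

The group will get a separate answer for each drug in each medium, with any gaps labelled untested. If everything fails, I will propose trying a different β-lactamase.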